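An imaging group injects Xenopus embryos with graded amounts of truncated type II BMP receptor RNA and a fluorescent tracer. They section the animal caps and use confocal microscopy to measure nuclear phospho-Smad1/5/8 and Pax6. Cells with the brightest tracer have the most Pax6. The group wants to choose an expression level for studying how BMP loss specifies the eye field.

The usual choice would be the brightest cells, but these are the likeliest to have lost Activin/Nodal signaling too.

**1. Why does that matter?**

The receptor can suppress Smad2 well before BMP signaling disappears, and blocking both steers caps toward retina. Imaging only phospho-Smad1/5/8 assigns the whole effect to BMP.

**2. How should they choose a level?**

They should stain neighboring sections for both phospho-Smads and their totals, validating the faint phospho-Smad2 signal with 100 µM SB431542. At each tracer level, they divide background-subtracted nuclear intensity by that of uninjected sibling caps, checking that totals are stable. They then take the greatest BMP reduction at which phospho-Smad2 remains in the control range. If every effective level lowers it, they need another reagent or must conclude that both pathways were inhibited.

**3. Will the answer generalize?**

It may not. Published findings conflict, so they should verify it across clutches. Prolonged dual inhibition can even repress eye-field genes in adherent human embryonic stem cells. Elsewhere, they should score retina formation with and without Activin/Nodal blockade first.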